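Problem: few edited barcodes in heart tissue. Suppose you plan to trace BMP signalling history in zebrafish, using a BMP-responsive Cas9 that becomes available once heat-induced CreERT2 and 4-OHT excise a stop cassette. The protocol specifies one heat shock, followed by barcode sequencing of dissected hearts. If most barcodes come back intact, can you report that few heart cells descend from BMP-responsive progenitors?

That report could mistake Cas9 that was never unlocked for a signal that never arrived. In the zebrafish Notch version of this recorder, one shock edits roughly a fifth of mappable brain barcodes, whereas an early shock with subsequent cycling edits roughly four-fifths.

Split a clutch, keeping 4-OHT matched, and give half your existing treatment. Heat the rest at 8 hours post-fertilization (37°C, 35 minutes) and hold them overnight at 28.5°C in 10 µM 4-OHT. At 24 hours, load barcode carriers one per PCR tube in 100 µl of medium with 10 µM drug. Program 16 repeats of 25 minutes at 37°C and 45 minutes at 28.5°C, replacing the solution after the fourth. Follow with four hours in dishes of the same solution at 28.5°C. On day three, compare sequenced edited fractions in several hearts per group, taking carriers of both transgenes irrespective of Cas9 fluorescence.

Is this certain to help? You can rely on the gain in the Notch line's brain. With a BMP promoter in the heart, it is only worth trying. Switch schedules if your cycled hearts show more editing.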